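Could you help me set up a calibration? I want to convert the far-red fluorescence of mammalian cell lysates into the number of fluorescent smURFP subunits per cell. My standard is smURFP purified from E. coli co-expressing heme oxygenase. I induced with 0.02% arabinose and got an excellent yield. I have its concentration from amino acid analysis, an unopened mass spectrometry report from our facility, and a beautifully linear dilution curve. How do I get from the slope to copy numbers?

The 0.02% arabinose is what catches my eye. At that induction, expect only around a fifth of your standard's chains to carry biliverdin, probably because synthesis outpaces pigment supply. Your curve would still be linear, but counting every chain as fluorescent would inflate copy numbers roughly fivefold. Assuming one chromophore per dimer would still inflate them two- to threefold.

Those estimates are lightly supported, so open the report. You need denaturing intact-protein LC-MS, integrated across both apo and holo forms, with holo about 583 Da heavier. Take f = holo/(apo + holo) from the deconvoluted peaks, assuming they ionize comparably.

Replot fluorescence against f times the chain concentration, with standards diluted in blank lysate. Read off each sample's molarity, multiply by lysate volume and Avogadro's number, and divide by cell count. This counts loaded subunits only.

For a better standard, regrow at 0.002% arabinose, which should fill both sites in most dimers. Top up that batch with a tenfold molar excess of biliverdin, repurify it, and determine f again.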